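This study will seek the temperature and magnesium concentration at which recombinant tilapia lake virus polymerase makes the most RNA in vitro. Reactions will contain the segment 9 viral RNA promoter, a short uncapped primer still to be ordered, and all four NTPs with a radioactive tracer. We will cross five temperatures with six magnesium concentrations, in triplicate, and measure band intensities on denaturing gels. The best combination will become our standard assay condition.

The primer will be fixed before optimisation and will pair with only the first two template bases. A third match might seem harmless, but with this enzyme it weakens extension in ATP and UTP and leaves no detectable product in the full mix. We could then be ranking background signal across the whole grid. The two-match primer gives product in both mixes.

Since this behaviour has been seen repeatedly but never quantified, and only for one primer pair, a preliminary gel will compare both overlaps in both mixes. The grid will proceed once the two-match primer gives clear product with all four NTPs.

The outcome will be total extended signal per lane, minus the no-enzyme background, divided by the corresponding value for a reference reaction on the same gel. We will include read-through bands and the two long products expected in the full mix, without assuming either is the exact full-length copy, as their identities are unsettled.

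We will adopt the temperature and magnesium concentration with the highest mean signal from the two-match primer.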